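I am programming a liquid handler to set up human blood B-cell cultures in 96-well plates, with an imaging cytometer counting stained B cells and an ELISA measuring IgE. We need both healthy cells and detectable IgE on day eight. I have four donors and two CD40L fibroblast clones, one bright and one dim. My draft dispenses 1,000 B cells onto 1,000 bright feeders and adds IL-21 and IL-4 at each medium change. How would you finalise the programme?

Change the pairing of bright feeders and repeated IL-4 first. When IL-21 is present, as little as 1 ng/mL IL-4 can depress viability and yield, and high CD40L amplifies the damage. Adjusting one ingredient at a time would miss that dependence.

Your starting recipe should be about 4,000 dim feeders per well with 10 ng/mL IL-21. Be generous with feeders, because sparse dim ones can cost half your harvest. Dispense IL-4 once, at seeding, and put only IL-21 in subsequent feeds. Then tune as follows.

1. Cross IL-4 at zero or 1 ng/mL, dim or bright feeders, and 1,000 or 4,000 feeders per well. Replicate all eight combinations for every donor in randomised positions. Keep the zero wells, because they reveal what IL-4 costs.
2. On day eight, record absolute live B-cell counts, viability and IgE.
3. Code each factor as −1 or +1. Fit main effects and interactions for each response, removing unsupported terms. For IL-4 (A) and expression (B), use y = b0 + b1·A + b2·B + b12·A·B. Changing from dim to bright shifts y by 2(b2 + b12·A), so a negative b12 means IL-4 makes bright feeders less favourable.
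4. Plot every well, coloured by factor level, and compare the clones separately with and without IL-4.
5. Refine the influential quantities, such as IL-4, IL-21 and feeder number, in a three-level Box–Behnken design with squared terms. Start the IL-4 range near 0.1 ng/mL, expecting higher doses to buy IgE with cells.
6. Confirm the recipe in new donors before fixing your cell requirements.

This advice rests on very few non-irradiated feeder clones, without B-cell receptor stimulation, so let your own plates settle the ranking. Recheck it if you postpone harvest, since bright feeders can catch up in IgE secretion late in the second week.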